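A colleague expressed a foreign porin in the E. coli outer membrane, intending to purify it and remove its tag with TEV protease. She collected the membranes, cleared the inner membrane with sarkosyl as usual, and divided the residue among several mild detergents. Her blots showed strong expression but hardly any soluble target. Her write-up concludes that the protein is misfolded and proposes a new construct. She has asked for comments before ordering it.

The conclusion is premature, because the screen lacks a control without sarkosyl. That pretreatment can itself make a recombinant porin resist detergents that would release it from untreated membranes. Success with the protocol in the source organism would not exclude this, and trying more detergents on the same residue may get nowhere.

Before recloning, she should split fresh total membranes, pretreat only one share, and extract both with the same detergents, for example 1% SB3-14 and 5% Elugent. After a night at 4 °C and an hour at 100,000 × g, she should blot matched amounts of all supernatants and pellets, along with the sarkosyl wash. She also needs a trial digest in each detergent, since TEV can be inactive in SB3-14.

If omitting sarkosyl restores recovery, she can extract directly and let nickel chromatography and gel filtration remove inner membrane proteins. Folding should then be judged from the purified porin's oligomeric state and its unheated versus boiled gel mobility. The effect is thinly documented and many porins tolerate sarkosyl, so the control is what settles her case.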